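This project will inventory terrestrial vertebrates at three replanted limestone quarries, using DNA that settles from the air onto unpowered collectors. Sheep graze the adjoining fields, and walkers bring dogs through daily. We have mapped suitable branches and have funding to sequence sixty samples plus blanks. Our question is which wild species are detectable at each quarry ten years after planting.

**Workflow.** All samples will come from dry sterile cotton gauze extracted with DNeasy Blood & Tissue. Kit substitutions are not permitted, because they can cost half the taxa or more. Tacky surfaces are excluded despite their intuitive appeal: paraffin gauze can halve the list, and adhesive plate seals give persistent non-specific PCR products.

**Data generation.** Each quarry will receive twenty 7.5 cm squares for two days. After storage at −20°C, squares will be lysed whole for an hour without beads and eluted twice in 50 µL. We will run mammal primers with a human blocker alongside general vertebrate primers, starting at 40 cycles, checking band sizes and pooling triplicates.

**Outcomes.** We will report wild taxa per collector and site accumulation curves. A rising curve will mark an inventory as needing more collectors. Sheep and dogs will be tabulated separately, and DNA concentration will not count as evidence of success.

**Limits.** Undetected species may still be present. Support for this workflow is geographically limited, so a preliminary gel and sequencing check will precede full deployment.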